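A band on a toeprinting gel marks where a ribosome has stalled on its message. To make that band, however, the ribosome must remain attached. Certain genuine trouble spots give no band, probably because ribosomes abandon the message there.

A fluorescent gene placed beside a bacterial gene can likewise report its duplication, provided that both are copied together. Duplications ending between them escape notice, however many cultures are examined. Each assay carries a proviso, and counts only the cases that satisfy it.

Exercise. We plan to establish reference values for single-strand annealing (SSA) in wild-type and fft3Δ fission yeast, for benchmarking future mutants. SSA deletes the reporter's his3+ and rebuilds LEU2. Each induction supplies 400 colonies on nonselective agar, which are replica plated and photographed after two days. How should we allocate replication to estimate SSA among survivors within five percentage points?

Solution. The proviso here is growth without leucine, corresponding to the ribosome's staying attached or the marker's being copied. For unknown reasons, some fft3Δ colonies carrying the SSA product don't satisfy it. Extra plates would narrow the interval around a reference value that is too low.

Budget for genotyping, since His− Leu− colonies cannot be assigned from growth. Start by sequencing 10–20 per strain to find f, the fraction with SSA junctions. Estimate SSA as (His− Leu+ + f × His− Leu−) / all colonies, correcting for uninduced background. Multiply the binomial limits for f by the double negatives' share of colonies. If that uncertainty, combined with variation between inductions, exceeds five points, add sequences or inductions according to which contributes more.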